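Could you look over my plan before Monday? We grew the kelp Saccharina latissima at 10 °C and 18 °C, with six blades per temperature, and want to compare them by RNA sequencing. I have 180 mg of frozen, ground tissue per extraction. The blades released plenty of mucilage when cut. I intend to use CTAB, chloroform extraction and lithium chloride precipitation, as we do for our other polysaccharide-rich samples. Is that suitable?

Yes, go ahead as planned. Choosing CTAB just because tissue is rich in polysaccharide backfires with agar-producing red seaweeds, where quick guanidine lysis and a silica column usually recover several times more RNA. Saccharina, however, is a brown seaweed. Its phenolics and viscous alginate tend to defeat columns, so CTAB with lithium chloride is the right starting point. Keep the chloroform step free of phenol. Try one batch of powder in triplicate, confirm sufficient yield and a 28S/18S ratio of at least 1.0, then extract the rest and treat with DNase.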